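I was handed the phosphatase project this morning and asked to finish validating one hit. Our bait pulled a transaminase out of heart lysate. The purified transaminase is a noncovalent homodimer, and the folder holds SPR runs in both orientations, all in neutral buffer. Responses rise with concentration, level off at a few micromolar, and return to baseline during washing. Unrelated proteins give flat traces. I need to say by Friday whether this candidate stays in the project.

Does the dimer call for extra work? It would if both orientations were blank. A bait can catch free subunits in lysate and then fail against purified protein because assembly covers its site. In that event I would briefly acidify the immobilized dimer, look for its response to halve, and repeat the bait injections.

But these traces show binding, including when the assembled transaminase is the protein flowing over the chip. An accessible site is present in the preparation as it stands, so I have no false negative to explain and no reason to strip off subunits.

I'll do the normal analysis. I'll subtract the reference channel and buffer blanks, check that repeat injections agree, and fit the steady responses to R = Rmax × C / (KD + C), where C is the injected concentration. I'll take the affinity from bait flowing over immobilized transaminase, because an injected dimer can bridge two bait molecules and appear to bind more tightly.

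The candidate stays. My report will say that the untreated protein binds directly and that its role in cells remains untested.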